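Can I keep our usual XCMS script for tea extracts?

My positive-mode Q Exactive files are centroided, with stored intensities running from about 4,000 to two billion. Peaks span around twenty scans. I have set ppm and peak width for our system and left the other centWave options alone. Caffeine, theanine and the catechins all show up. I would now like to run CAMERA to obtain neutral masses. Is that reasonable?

Yes, go ahead. The default centWave prefilter causes trouble when real adducts and fragments fail to reach 100 in three scans, as can happen in centroided TripleTOF data. CAMERA is then left with lone protonated ions and cannot derive their masses. Your smallest stored intensity is about 4,000, and your peaks are well sampled, so that intensity threshold removes nothing and there is no reason to disable it. Group and annotate as usual, then confirm that your known tea compounds receive the right masses and that their assigned ions co-elute.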